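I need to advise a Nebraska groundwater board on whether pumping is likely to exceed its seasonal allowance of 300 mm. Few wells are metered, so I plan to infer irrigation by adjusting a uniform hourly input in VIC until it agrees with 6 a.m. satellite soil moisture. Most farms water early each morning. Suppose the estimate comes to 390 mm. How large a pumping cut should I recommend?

That figure would not yet justify any cut. In VIC simulations of this kind of cropland, morning watering leaves wetter soil at 6 a.m. than the same water spread over the day. A uniform input needs about half as much again to match it, so your 390 mm could represent roughly 260 mm. Excellent weekly correlation with the metered wells would not expose the error.

Obtain the actual pumping hours and days, and restrict irrigation in every ensemble member to them. In those simulations, this typically leaves a bias of about 15% or less. Use windows of about 24 days to limit bias from noise, and look for a model–satellite moisture offset over similar unirrigated land.

Because results are mixed across labs, also compare equal water on both schedules in your model. Divide the difference in mean overpass moisture by the moisture gained per extra millimetre in a third run to estimate your own timing error.

If the rescheduled estimate exceeds 300 mm by more than its remaining uncertainty, recommend cutting the excess. If it is clearly lower, recommend no cut, and if it is close, request more metering.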